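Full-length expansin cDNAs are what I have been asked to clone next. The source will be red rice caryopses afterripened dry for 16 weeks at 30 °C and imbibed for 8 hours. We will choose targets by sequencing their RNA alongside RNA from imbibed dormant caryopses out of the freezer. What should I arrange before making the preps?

I shouldn't wait for perfect RNA. In one such rice, anyway, afterripened seeds germinate fully with an RNA Integrity Number (RIN) around 6–7, two below dormant seeds, so our cutoff could reject my entire cloning source.

I'll warn the facility and test both lots. Any gap gets a second, starch-compatible extraction, which I'll adopt for both if it restores the score. Otherwise, I'll sequence both alike and report RIN as confounded with dormancy status. Since RIN mainly reflects ribosomal RNA, I'll keep those preps and test for complete expansin templates by end-to-end RT-PCR.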